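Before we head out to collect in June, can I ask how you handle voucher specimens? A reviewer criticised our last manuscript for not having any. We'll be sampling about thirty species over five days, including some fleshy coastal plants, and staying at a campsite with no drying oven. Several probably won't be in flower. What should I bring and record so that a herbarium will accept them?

I'd press everything the day it's collected, in duplicate, from the same plants you sample for extraction. Contact the herbarium curator now to agree on deposition, and arrange collecting permits, which they may ask to see.

Bring two presses with straps, plenty of newspaper, blotters, corrugated cardboard, secateurs, a trowel, a knife, tags and pencils. Specimens should fit a sheet of about 42 by 28 cm and show both leaf surfaces, with roots for small herbs where permitted.

Give each collection one number, shared with its extraction sample. Record the collector, date, coordinates, locality, habitat, growth form, height, colours and smell, and photograph the living plant. For those without flowers, look for buds or old fruits. Sterile material is harder to name and may be refused, so mark the plant for a return visit and dry a leaf in silica gel for DNA barcoding.

At camp, change the blotters daily and keep the presses somewhere sunny and breezy, under cover overnight. Slice fleshy parts lengthwise or dip them briefly in boiling water so they dry faster, and press them separately. If mould threatens, seal the newspaper bundles in plastic with 70% ethanol until you reach a dryer, taking DNA samples first and telling the curator.

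Cite the herbarium code, voucher numbers and identifier in your next manuscript.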